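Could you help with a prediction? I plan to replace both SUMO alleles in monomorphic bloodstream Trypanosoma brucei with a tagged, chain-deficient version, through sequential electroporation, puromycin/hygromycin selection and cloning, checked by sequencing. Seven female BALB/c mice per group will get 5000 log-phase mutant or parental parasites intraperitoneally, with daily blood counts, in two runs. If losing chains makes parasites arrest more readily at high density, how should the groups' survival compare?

Let's follow a parasite in. It leaves log-phase culture still dividing, and as one of 5000 it senses little crowding. Doubling roughly every six to eight hours, its descendants reach high blood densities around days four to five. Monomorphic parental cells largely ignore the density signal and keep going. Our mutant, by assumption, brakes there, and arrested cells buy time for antibodies against their surface coat to clear the wave.

Could two rounds of selection and cloning have weakened it independently? That can happen, but these lines usually remain virulent after routine transfection. Even a 20% longer doubling time would add only about a day, and would give a steady climb rather than a plateau and fall. Our daily counts will distinguish those patterns, and a wild-type SUMO add-back would settle the attribution.

Could arrest come too late? It must act below the lethal density, but normal density sensing does, so even a partial recovery should help.

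We should expect the mutant-infected mice to survive longer. Parental infections should reach humane endpoints at roughly five to seven days. Mutant counts should rise similarly, then plateau or fall, probably relapsing as antigenic variants emerge, and extending survival by days to weeks without a cure.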